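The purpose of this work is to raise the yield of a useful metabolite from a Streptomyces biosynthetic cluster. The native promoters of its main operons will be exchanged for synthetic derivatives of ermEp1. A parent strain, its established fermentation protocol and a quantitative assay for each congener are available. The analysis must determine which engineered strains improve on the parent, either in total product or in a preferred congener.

Each strain will be judged at its own harvest optimum. Although nominally constitutive, these promoters can delay production by about half a day and prolong it by days. Using the parent's harvest time could therefore make an improved strain appear worse.

1. We will randomize the main operons' promoters together, keeping the −10 and −35 boxes intact, in a host that tolerates the product. Around a hundred clones will be screened at about 90 h, since many may make nothing and only a small minority may rival the parent.

2. Selected clones and the parent will be grown in triplicate and sampled every 12 h for at least 96 h, with added points between 12 and 30 h. We will record dry biomass and each congener, because later production may alter both growth and product composition. The last negative and first positive samples will bound onset. Sampling will continue until production plateaus, and each harvest will be set ahead of any decline. These curves take priority if resources run short.

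3. Every native and selected synthetic promoter will be fused to a reporter and assayed in the production host and medium at the same time points. We will calculate specific activity as (sample activity − promoterless activity) / dry biomass, and report onset, peak strength and duration separately. RNA measurements will verify expression within the cluster.

4. Final selection will depend on product. Strengthening every operon can enrich a minor congener while lowering the total, and a strong promoter paired with one of near-native strength may yield more. Single replacements will show whether an effect requires the pair.

The expected delay has a narrow basis, and it may differ with the cluster, host, medium or promoter family. Late transcription is a likely but unproven cause. If the product inhibits its host, screening may itself favor late promoters, so conclusions about timing will apply only to the clones measured.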